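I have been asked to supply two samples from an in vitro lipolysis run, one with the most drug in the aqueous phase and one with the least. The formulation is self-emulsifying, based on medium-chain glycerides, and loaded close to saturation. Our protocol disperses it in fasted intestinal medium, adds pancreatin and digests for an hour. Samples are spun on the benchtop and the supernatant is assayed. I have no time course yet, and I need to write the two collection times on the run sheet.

My first thought is that digestion releases drug, so the start should be low and the finish high. But what will the assay actually see? Fine droplets stay in the supernatant, and their drug counts as aqueous. My high sample therefore belongs at the end of dispersion, just before the enzyme.

Could the finish be my low sample, then? That is unsafe too. Early digestion can push drug into a dense oil and some precipitate, from which it partly returns. By an hour, the dip may be largely hidden. I will take the low sample about 5 minutes after adding pancreatin and inhibit the lipase at once.

I will spin both identically, avoid the oil above the pellet, and assay unspun portions. Percent aqueous is 100 × aqueous concentration / total concentration, corrected for dilution. The first should be near 100 and the second well below.

This timing rests on one acid and its salts. If material allows, I will first check dispersion and 5, 10, 15, 30 and 60 minutes, then use the minimum I find.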